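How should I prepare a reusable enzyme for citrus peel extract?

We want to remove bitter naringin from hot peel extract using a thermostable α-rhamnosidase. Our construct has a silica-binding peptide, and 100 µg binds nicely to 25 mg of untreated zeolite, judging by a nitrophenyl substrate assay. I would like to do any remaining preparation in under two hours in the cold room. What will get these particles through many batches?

Most people would reach for 0.5% glutaraldehyde, hoping to protect the active site. In a quick, chilled reaction, that can leave something like half the enzyme able to come off. Your tag's grip is reversible, and the zeolite supplies no amines for bonding, so the enzymes must be extensively joined to each other.

Start at 10% instead. Combine 200 µL of 25% glutaraldehyde with 300 µL of 50 mM phosphate, pH 6, and tumble the particles in it for 90 minutes at 4 °C. Follow with three 2.5 mL buffer washes. Some clumping is normal.

To verify retention, soak a portion in 1 M betaine, pH 6, for five minutes at room temperature, three times over. Do likewise with uncrosslinked particles, which should give up their enzyme. Activity in the liquid from treated particles means insufficient linking. If liquid and solid together fall below the input, suspect inactivation or poor diffusion.

Experience with this dose covers few enzymes, so try lower ones too if you can, keeping the weakest that prevents release. Judge reuse on actual peel extract, with the uncrosslinked control alongside.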